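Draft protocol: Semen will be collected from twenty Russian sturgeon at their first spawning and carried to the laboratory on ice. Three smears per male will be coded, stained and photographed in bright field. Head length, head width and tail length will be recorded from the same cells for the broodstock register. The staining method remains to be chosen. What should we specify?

Comments: The unchosen step acts directly on the thing being measured. A method selected for contrast alone can yield sharp pictures of altered cells.

Here the familiar choices would inflate the registered head sizes. Diff-Quik swells these heads despite fixation, as does plain eosin, and the reason is unknown. No tested timing combines an unswollen head with a clear tail. Specify Spermac, which gives both, with dimensions near electron microscopy values:

1. Immerse smears in the kit's fixative for 5 minutes.
2. Air-dry at 37 °C for 15 minutes.
3. Stain in A, B and C for 1 minute each, washing in tap water after each.
4. Air-dry, and inspect the first slides for rounded heads or unstained tail tips.
5. Measure about 30 cells per male at 1000×.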